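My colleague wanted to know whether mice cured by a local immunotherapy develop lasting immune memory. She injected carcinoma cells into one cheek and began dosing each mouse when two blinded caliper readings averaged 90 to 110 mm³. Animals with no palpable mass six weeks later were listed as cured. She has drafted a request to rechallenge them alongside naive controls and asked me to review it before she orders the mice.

The request assumes that these mice once had established tumors, and the entry measurements cannot show that. Calipers grip cheek muscle along with anything growing inside it, so an implant that barely took can satisfy her window. Her two readings would agree because both include that muscle. Some listed cures may be failed engraftments, and rejection on rechallenge could reflect exposure to the original inoculum.

I recommend describing the present animals only as having no palpable tumor at six weeks. To claim cure, she should scan a new cohort by CT before dosing, automatically register each head to its mirror image, and measure the excess tissue on the injected side. She should enroll only mice above the scan's detection floor, randomize within blocks of that volume, and image again to document regression.

Failing that, she can randomize everyone on one predetermined day and compare later tumor burden with controls, without claiming individual regressions. Evidence across cell lines is sparse, so she should also measure uninjected cheeks blind to see how close they come to qualifying.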